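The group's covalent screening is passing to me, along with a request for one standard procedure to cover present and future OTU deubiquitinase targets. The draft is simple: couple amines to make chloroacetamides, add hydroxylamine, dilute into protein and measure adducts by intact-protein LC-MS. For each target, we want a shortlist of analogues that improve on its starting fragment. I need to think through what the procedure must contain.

The same hydroxylamine step for every target is what catches my eye. Quenched libraries cost OTUD7B 129–438 and ZRANB1 343–692 their MS signal, yet leave OTUD4, OTUD5 and OTUD7A readable. This is working experience from screens, short of a controlled study, but I won't write a universal quench into the procedure.

Each new protein or construct gets one run comparing absolute signal in DMSO, quenched reagent blank and unquenched reagent blank. The quench stays when its blank matches DMSO and goes when only the unquenched blank matches. When both fall short, we purify the products.

Unquenched plates need reagent-only wells, because spare ester can acylate protein amines and may boost the apparent labelling. For the same reason, I won't allow rankings across quenched and unquenched plates. A hit must label once, beat its parent on the same protein, and repeat as a purified compound.

I'll rewrite the draft to split each library after the 1-hour conversion check, quenching the portion for the three tolerant enzymes and sending the untreated portion to OTUD7B and ZRANB1.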